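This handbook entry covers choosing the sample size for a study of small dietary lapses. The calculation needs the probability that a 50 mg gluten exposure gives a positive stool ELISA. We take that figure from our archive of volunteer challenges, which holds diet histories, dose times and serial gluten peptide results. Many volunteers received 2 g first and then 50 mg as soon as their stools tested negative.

1. Date each positive from all earlier gluten, regardless of intervening negatives. Gram doses can resurface a week or more later at concentrations typical of small doses.

2. Mark a 50 mg detection indeterminate if all its positives fall within eight days of gram-scale intake, because either source fits. Eight days is a thinly supported minimum, so also try fourteen.

3. Calculate detection with indeterminate cases counted as detected, then as undetected, to show how much depends on them.

4. Plan recruitment from the lower rate, because an inflated rate would leave you with too few detected lapses.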